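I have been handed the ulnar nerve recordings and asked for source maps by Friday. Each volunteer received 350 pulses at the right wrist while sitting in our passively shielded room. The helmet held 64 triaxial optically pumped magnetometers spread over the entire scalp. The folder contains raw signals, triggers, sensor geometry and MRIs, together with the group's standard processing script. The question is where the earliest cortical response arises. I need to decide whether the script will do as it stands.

The essential step is to apply the routine interference projection to both the data and the forward model. For a helmet like this, that means ordinary homogeneous field correction, and I only need to confirm that the script does both halves.

Should I worry about the correction swallowing the response? That happens with a dozen or so single-axis sensors on one patch of scalp, where a brain field partly resembles a uniform one. Amplitudes can then halve, and I would have to compare signal-to-noise ratios with and without correction to learn whether the loss paid off. But I have 192 channels measuring three directions all around the head. A cortical field looks very different from a uniform field on that array, and removing three dimensions costs little. There is no large sacrifice to justify, so I can proceed normally.

I will notch out the mains, filter at 3–150 Hz and drop bad channels before their noise can be mixed into the rest. With the n surviving channels' unit orientations as the rows of N, the projector is M = I − N pinv(N). I will multiply the recordings by M and use ML in place of the lead field L.

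Next I will epoch, reject contaminated trials, estimate the baseline covariance and whiten at rank n − 3. Then I can compute the minimum-norm estimate of the average.

For quality control, I will take the mean over 3 ms around the peak near 20 ms, subtract the mean from −200 to −100 ms, and divide the absolute difference by that baseline's standard deviation. I will also check that the maximum lies near the left central sulcus, somewhere with a healthy lead field norm. If the script follows these steps, it can run unchanged.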